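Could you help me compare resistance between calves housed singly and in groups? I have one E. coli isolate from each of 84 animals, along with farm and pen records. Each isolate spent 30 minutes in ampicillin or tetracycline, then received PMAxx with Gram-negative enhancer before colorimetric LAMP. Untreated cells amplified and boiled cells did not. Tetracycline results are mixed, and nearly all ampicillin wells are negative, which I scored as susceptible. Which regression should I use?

Hold the regression until you have checked those ampicillin calls. After ampicillin, the enhancer can erase the signal even from resistant E. coli, which could hide a housing effect. Your untreated and boiled controls never met the drug, so they would pass regardless.

Take known resistant and susceptible strains, with and without each antibiotic, and compare no dye, 25 µM PMAxx, and PMAxx plus 1× enhancer. For each drug, keep the condition where exposed resistant cells stay near the live signal and susceptible cells turn negative. Expect dye alone for ampicillin. Tetracycline will probably need the enhancer, because susceptible cells otherwise look resistant. Evidence for this pattern covers few strains, so let your comparison decide.

Mark the ampicillin negatives indeterminate and retest, with both drug-exposed strains in every run. Repeat the tetracycline runs too if they lacked these controls. Confirm by broth microdilution, since even corrected conditions miscall some isolates.

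Then fit a logistic regression of confirmed resistance on housing for each drug, allowing for clustering by farm and pen.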